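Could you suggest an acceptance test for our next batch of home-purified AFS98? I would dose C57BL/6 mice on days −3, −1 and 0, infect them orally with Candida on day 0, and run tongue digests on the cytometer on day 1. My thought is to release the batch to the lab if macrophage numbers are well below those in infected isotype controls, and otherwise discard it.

Your tongue counts will come from a mixture of Langerin⁺ dendritic cells, Langerin⁻ residents and cells recruited by infection. On this schedule, active antibody depletes the first group, while the Langerin⁻ macrophage-like total does not clearly fall. Your rule would therefore discard good batches.

Stain for Langerin within live CD45⁺CD11c⁺MHCII⁺ cells and use beads to calculate numbers per tongue. Keep the controls infected, since infection alone lowers Langerin⁺ counts. Release the batch if Langerin⁺ cells fall clearly below those controls, even with unchanged macrophage-like numbers, and hold it back if they do not.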